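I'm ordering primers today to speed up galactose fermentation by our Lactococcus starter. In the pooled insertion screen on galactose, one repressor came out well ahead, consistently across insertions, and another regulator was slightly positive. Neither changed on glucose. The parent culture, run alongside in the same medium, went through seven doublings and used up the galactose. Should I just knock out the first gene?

Dismissing your top score as inflated would misread this screen. That concern applies when the parent cannot grow, so that even a feeble mutant dominates and may need a second repressor removed. Your parent doubled seven times and exhausted the galactose, so the winner outcompeted actively growing cells.

Yes, order primers for that one in-frame deletion. Verify it by sequencing, then compare lag, growth rate, final density, and galactose consumption with the parent in replicate cultures. Nothing here calls for a double deletion in the first round.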